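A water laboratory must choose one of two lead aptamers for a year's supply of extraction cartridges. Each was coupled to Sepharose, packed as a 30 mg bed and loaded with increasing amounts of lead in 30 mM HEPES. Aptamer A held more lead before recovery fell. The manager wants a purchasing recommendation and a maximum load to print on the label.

**1. What would choosing A now get wrong?**

It would count all retained lead as recognised lead. In dilute HEPES, the backbone and support hold divalent metals regardless of sequence, so both ranking and capacity could mislead.

**2. How should the candidates be measured?**

Suppress that background with 5 mM MgCl₂ alone at pH 6.0. At 4 °C, condition with 5 mL, load 1 mL containing 30 ng each of lead, cadmium and cobalt, and wash with a full 5 mL. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes each. Treat a poly-T cartridge identically and assay every fraction. Percentage recovery is 100 × concentration × fraction volume / mass loaded.

**3. What justifies the purchase and label?**

Look for roughly 80% of the lead in the aptamer eluate, about 10% in the control eluate, and little cadmium or cobalt. Only then raise the load, still in magnesium chloride, until recovery drops. Compare the candidates on that limit and print a load below it.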